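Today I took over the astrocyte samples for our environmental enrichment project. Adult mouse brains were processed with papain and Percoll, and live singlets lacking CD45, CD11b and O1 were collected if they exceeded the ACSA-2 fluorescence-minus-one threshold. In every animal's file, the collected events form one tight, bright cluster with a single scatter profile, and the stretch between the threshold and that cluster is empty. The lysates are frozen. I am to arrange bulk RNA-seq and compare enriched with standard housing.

A library contains RNA from whatever landed in the tube, so I need to know what this threshold admitted. In adult brain sorts, trouble arises when it admits an ACSA-2-intermediate population with its own scatter profile. Those events contribute neuronal and endothelial RNA despite viability and lineage gating, and despite how few neurons survive.

Here the intermediate range is empty in every animal, and the collected events form one bright population. A stricter gate would have put the same events in the same tubes. The control-based threshold was therefore fine, and I have no reason to repeat the sorts or compare gates in a pilot. I will proceed normally.

1. I will match each tube to its animal, housing group and recorded event count. The immune and oligodendrocyte exclusions are already in place.
2. I will extract RNA with a low-input kit, mixing both housing groups within each batch so that processing day cannot masquerade as a housing effect.
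3. I will check RNA amount and integrity, prepare all libraries by one protocol, and balance the groups across sequencing runs.
4. I will do the ordinary identity check in log2 transcripts per million. I expect high Aldh1l1, Slc1a2 and Aqp4, with little Snap25, Syt1, Pecam1, Tie1, Mog, Pdgfra or Pdgfrb.
5. I will review mapping rates and sample clustering for failed libraries or swapped labels.
6. I will test for differential expression from raw counts, accounting for batch and for mice that shared a cage. There is no intermediate fraction to include in the analysis.

For the methods section, I will describe the gate as it was used and include a representative plot. The samples can go forward as collected, so my next job is to book the extractions.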